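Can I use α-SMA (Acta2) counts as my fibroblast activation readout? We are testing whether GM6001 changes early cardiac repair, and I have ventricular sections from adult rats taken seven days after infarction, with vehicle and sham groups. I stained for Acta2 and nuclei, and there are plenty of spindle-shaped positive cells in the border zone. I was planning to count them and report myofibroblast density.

Exclude vessel walls before you count, because their smooth muscle is strongly Acta2+ and would inflate your totals. With that done, your plan is sound.

This readout breaks down after ventricular resection in adult zebrafish. There, fibroblast activation brings no detectable acta2 induction, and GM6001 adds Acta2+ cells that a col1a2 reporter does not label. You are working with adult rats, where injured cardiac fibroblasts really do switch on Acta2, so using the same drug is no reason to abandon the marker.

Have someone blind the slides, define the border zone consistently, and sample fields at matched levels using identical exposure settings. The arteries you excluded make a handy positive staining control. Count interstitial Acta2+ cells that contain a nucleus, divide by the tissue area, and average to one value per rat. Then compare drug with vehicle, taking the shams as your baseline. You can call the result myofibroblast density and interpret it as fibroblast activation in the ordinary way.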